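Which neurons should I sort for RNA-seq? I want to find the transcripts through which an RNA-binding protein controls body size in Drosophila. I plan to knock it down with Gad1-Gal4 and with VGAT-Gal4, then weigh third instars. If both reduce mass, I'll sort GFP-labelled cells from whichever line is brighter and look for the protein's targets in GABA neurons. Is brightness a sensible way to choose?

Those two lines mark different sets of cells in third instars. Neither set is wholly GABA-positive, and the insulin-producing cells (IPCs) that regulate growth fall within VGAT-Gal4 alone. Even with identical weight losses, choosing by brightness could send you hunting for "GABA neuron targets" in a sample whose relevant cells are a handful of IPCs.

Locate the requirement before paying for libraries:

1. Drive the RNAi with Ilp2-Gal4. Normal phospho-Akt, FoxO localisation or Ilp2 retention is no reason to skip this, since all three can miss an IPC contribution in young larvae.
2. That driver also weakly labels some nerve cord neurons, so repeat with Ilp2-lexA::VP16 and lexAOP-Gal80 protecting the IPCs. Rescue shows that IPCs need your protein.
3. Try the same protection with VGAT-Gal4. This is an untested extension, but step 2 cannot locate another driver's effect.

Throughout, weigh the sexes separately, include no-RNAi and no-LexA controls, and verify protection by antibody staining.

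If protection restores mass, sort IPCs. If a deficit remains, map the other cells. Label any broad sample by its driver until its GABA-positive fraction is shown to cause the phenotype.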